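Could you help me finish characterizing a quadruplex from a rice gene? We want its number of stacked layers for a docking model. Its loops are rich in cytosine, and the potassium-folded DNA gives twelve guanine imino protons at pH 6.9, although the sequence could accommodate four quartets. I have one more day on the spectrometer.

The natural first move is cooling to reveal weak peaks, but that may fail. Stacked loop C•C pairs can keep exchanging between protonated and neutral forms in the cold, hiding an entire adjacent quartet.

Spend the day taking your folded sample through pH 4.5, 5.0, 5.8, 6.5, 7.2, 8.3 and 9.4 at 25 °C, never reannealing. In the fullest spectrum, probably below pH 6, integrate one conformer's Hoogsteen iminos in one-proton units and divide by four. Evidence across folds is sparse, so check that aromatic signals exclude refolding before accepting the count.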